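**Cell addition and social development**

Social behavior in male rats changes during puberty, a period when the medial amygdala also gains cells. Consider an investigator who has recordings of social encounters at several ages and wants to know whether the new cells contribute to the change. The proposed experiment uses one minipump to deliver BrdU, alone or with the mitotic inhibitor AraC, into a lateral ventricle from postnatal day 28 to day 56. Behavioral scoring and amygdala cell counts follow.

The route must match the place where progenitors divide. Ventricular BrdU and AraC act chiefly near the ventricles and appear to miss the medial amygdala even after a month, probably because clearance outpaces penetration. This design therefore risks failing both to mark the cells and to suppress them. The evidence is qualitative and sets no distance limit, so each target needs its own test.

BrdU should instead be injected intraperitoneally in all animals, once daily throughout treatment. The usual range is 50–200 mg/kg, and the best dose is the lowest that labels reliably without slowing growth. Pumps carry only AraC or vehicle.

A preliminary experiment must then establish suppression. Knockdown, defined as 1 − (mean AraC count ÷ mean vehicle count), is calculated for the amygdala and for a periventricular control region. A reduction in both justifies proceeding, while a reduction in neither calls for checking dose and delivery. A reduction confined to the control calls for separately validated local infusion or another target. Without demonstrated amygdala knockdown, normal behavior reveals nothing about the new cells there.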